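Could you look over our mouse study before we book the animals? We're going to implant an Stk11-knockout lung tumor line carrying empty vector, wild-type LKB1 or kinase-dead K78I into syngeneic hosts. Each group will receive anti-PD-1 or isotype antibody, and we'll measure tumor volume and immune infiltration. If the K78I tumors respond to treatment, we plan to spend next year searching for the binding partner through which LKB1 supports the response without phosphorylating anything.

A quick reading of a K78I response would commit you to a scaffolding project when the effect might be catalytic. This allele reportedly has about 10% of its activity left. In subcutaneous MC38 colorectal tumors it restores anti-PD-1 sensitivity without slowing growth, so even a null-looking growth curve would not show that it is dead. Whether it restores the response in lung tumors, and what the inactive D194A allele does to that response, remain open.

1. Add D194A, giving four lines, each with both antibodies.
2. Before implanting, match LKB1 protein levels and blot for phospho-SIK. D194A should express well and give no more signal than empty vector.
3. Score growth from the isotype arms. Score drug response separately, comparing each line with its own isotype arm.
4. Confirm that wild type restores the response, and then compare the mutants. A response with K78I alone points toward residual activity being sufficient, and your next step would be to check D194A's localization and partner binding.

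Commit the year to a kinase-independent mechanism only if the D194A tumors also respond.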